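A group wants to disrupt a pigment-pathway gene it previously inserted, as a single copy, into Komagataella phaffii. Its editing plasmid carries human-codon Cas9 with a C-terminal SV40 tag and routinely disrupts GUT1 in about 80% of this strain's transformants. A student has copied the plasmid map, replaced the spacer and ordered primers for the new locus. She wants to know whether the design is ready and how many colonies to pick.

Keep the plasmid design, add a second guide, and start with about eight colonies per guide.

That number follows from how a mutant colony arises. The nuclease must be made, enter the nucleus and cut, and repair must then spoil the gene. Failure at any stage lowers the final frequency.

The nuclear localization signal becomes a concern when such a plasmid is converted to MAD7. In this yeast, MAD7 can edit over ten times less often with SV40 than with the host's Set7 signal, so signals and coding sequences need screening together. Here the enzyme is still Cas9, and its GUT1 record shows that this exact protein reaches the nucleus and cuts. Only the guide and locus are new.

Let p be the chance that a colony carries a disruption. One colony lacks it with probability 1−p, so n independent colonies all lack it with probability (1−p)^n. Setting that risk to 0.05 and taking logarithms gives n = ln(0.05)/ln(1−p), rounded up.

1. Choose two spacers beside Cas9 motifs early in the coding region, since either guide might fail.
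2. Clone each into the existing plasmid, leaving the nuclease and SV40 signal alone.
3. Transform them alongside the GUT1 plasmid, and confirm that this control gives its usual poor growth on glycerol.
4. Plan on a cautious frequency, because loci differ. At p = 0.8 the formula gives two colonies, whereas an assumed p of one third gives eight.
5. Amplify and sequence the target from those colonies. Keep a frameshift, because an in-frame change may preserve activity.
6. Streak the chosen clone to purity and grow it without selection to lose the plasmid.

If the control works but neither guide yields a mutant, pick more colonies or try other spacers.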